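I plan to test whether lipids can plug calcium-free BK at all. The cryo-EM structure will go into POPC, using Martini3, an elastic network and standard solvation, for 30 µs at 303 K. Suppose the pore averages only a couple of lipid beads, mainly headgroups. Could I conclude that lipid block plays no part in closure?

You would be drawing a negative conclusion from a model with restricted motion. When an event needs an earlier change, and the model hinders that change, the event will be missing however long you wait.

In atomistic BK, tail entry accompanies narrowing and loss of pore water. The Martini3 pore can stay hydrated, perhaps because the network stops the lining from rearranging. A few headgroups are just what that wet pore should hold, so you could reject lipid block without ever sampling the state in which it occurs.

Since hydration can govern entry, add a dry condition before concluding anything. Clear the cavity of water and maintain that with a water-only repulsive sphere, about 1.1 nm in radius, using the same weak backbone restraints in both conditions. Count tails and headgroups separately. Multiply beads by four, and compare with the 20 or more heavy atoms typical of atomistic block by tails.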